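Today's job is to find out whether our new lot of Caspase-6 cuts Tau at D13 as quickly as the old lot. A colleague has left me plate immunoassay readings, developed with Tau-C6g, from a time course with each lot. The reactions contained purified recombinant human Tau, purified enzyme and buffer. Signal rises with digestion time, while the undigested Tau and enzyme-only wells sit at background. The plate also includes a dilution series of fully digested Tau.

A Tau-C6g signal indicates cleavage only when nothing else in the sample binds the antibody. In paraffin brain sections something else can, which would send me to a denaturing blot with a digested Tau standard. These wells received only purified proteins, however, and neither starting component gives a signal. There is no tissue target to worry about, and no brain-derived Tau for the antibody to miss. I will convert the readings using the dilution series, fit the early linear part of each time course and compare the two slopes.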